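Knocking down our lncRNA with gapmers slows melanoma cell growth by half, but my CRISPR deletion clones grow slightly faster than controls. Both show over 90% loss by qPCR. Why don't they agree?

My first suspicion is gapmer toxicity or off-target knockdown. Both commonly slow growth, and 90% loss of the lncRNA doesn't show that its loss is responsible. The slightly faster growth of the deletions could easily be ordinary clonal variation.

The quickest test is to put the gapmers into your deletion clones alongside control cells. If they still slow growth with no target present, the effect is off-target. First confirm that the clones lack the gapmer binding sites and any wild-type allele. Melanoma lines often carry extra copies, and a complete deletion should give essentially no qPCR signal from within the deleted region.

These are the explanations I'd consider, likeliest first:

- The gapmers are hitting something else. Try at least three independent sequences and two chemistry-matched controls, titrating from about 1 to 30 nM if transfecting. Growth inhibition should track knockdown across sequences.
- The clones adapted, or cloning selected cells that never needed the RNA. Suspect this if the gapmers slow controls but spare the knockouts. Delete in a bulk population and follow the deletion frequency by ddPCR from day 3 for two or three weeks. Use a neutral deletion as the control, because cutting itself can slow growth.
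- The deletion does something different from removing the RNA. A promoter or single-exon deletion may leave a functional isoform, while a large one may remove DNA elements with an opposing effect. Check remaining exons and neighboring genes by qPCR, and redesign the deletion if needed. If a neighbor has changed, compare strand-specific RNA-seq coverage in clones and controls, since losing a termination signal on either strand can let a surviving promoter transcribe into it.

If it's still unclear, use CRISPRi with two or three guides in a pooled population, provided the promoter isn't shared with a neighbor. Rescue with a gapmer-resistant transcript would be the strongest evidence for a real requirement, although it can fail if the RNA acts in cis. Until one of these supports the gapmers, I wouldn't call the lncRNA necessary for growth.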